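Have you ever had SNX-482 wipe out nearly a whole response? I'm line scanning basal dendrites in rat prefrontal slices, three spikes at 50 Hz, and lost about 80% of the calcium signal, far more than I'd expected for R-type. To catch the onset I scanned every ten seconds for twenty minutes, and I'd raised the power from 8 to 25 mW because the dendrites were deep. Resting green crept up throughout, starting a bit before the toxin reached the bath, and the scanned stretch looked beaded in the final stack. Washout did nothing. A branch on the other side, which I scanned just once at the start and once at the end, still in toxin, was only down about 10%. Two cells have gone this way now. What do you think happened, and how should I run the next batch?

This looks like photodamage. Resting green rose before the toxin arrived, the scanned stretch beaded, and the barely scanned branch lost only 10% in the same toxin. Going from 8 to 25 mW gives nearly ten times the two-photon excitation, and you delivered that about 120 times. Failed washout says little, since SNX-482 reverses poorly anyway. I'd exclude both cells, and treat the 10% as only a hint of the real effect.

Next time, choose shallower dendrites and return to about 8 mW, with scans under half a second and the shutter closed between them. After 20 to 30 minutes of dye loading, take five baseline trials 30 seconds apart, wash in 100 to 300 nM toxin with 0.1 mg/ml BSA for 15 minutes without scanning, and take five more. Reject runs with beading or a rise in resting green over red beyond about 15%.

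Run that schedule with vehicle first. If the response holds within about 10%, proceed with interleaved controls. If it doesn't, cut the exposure further or compare several branches scanned once before and once after.

Watch spike shape too, because SNX-482 also blocks Kv4 potassium channels, which can boost backpropagation and mask R-type block. A comparison with 50 µM nickel helps, though it also blocks some T-type channels. Blockers reshape the dendritic spike in some preparations but not others, and a stable somatic spike doesn't rule it out. Check with a voltage dye at the scan site before quoting an R-type share, or report the SNX-sensitive fraction and note that spike changes may contribute.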